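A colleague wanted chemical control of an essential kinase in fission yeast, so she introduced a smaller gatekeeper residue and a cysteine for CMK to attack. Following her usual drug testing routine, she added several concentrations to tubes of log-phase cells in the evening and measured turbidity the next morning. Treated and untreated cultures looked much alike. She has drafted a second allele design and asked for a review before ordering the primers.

An overnight density reflects all the growth since dosing, including any that follows a brief inhibition. In budding yeast, CMK's effect in liquid can start fading within about one division, even in strains that stay arrested for days on plates. Her tubes therefore cannot rule out a working allele.

Before redesigning, she should pour her usual rich agar with 10 µM CMK, added after cooling, and make controls with matching DMSO. She should equalize mutant and parent densities, spot threefold dilutions down to single colonies, and incubate until the controls form clear colonies. The allele passes if CMK suppresses the mutant relative to its own control and spares the parent. An unclear result calls for titrating the agar dose.

She can confirm inhibition by blotting a known substrate before and 15 minutes after adding 20 µM CMK. For longer exposures, she can try fresh doses every 20–30 minutes and blot again.

The supporting evidence covers only a few budding yeast kinases, and reports elsewhere are mixed. She should compare both formats directly in her species.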